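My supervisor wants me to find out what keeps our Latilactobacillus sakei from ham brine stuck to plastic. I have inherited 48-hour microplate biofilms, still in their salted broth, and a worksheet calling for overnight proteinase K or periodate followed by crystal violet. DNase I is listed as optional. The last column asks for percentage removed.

I must include DNase and let every treatment move the reading either way. DNA may be the scaffold even at this age, and DNase can cut staining despite the spent broth's salt. Protease and periodate can actually darken wells, perhaps because loosened cells stay put and bind extra dye. I'll replace "percentage removed" with treated absorbance divided by matched buffer absorbance, subtracting each one's blank first. This pattern has only slight support and may not fit our strain, so I'll count attached cells before interpreting any ratio above one.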